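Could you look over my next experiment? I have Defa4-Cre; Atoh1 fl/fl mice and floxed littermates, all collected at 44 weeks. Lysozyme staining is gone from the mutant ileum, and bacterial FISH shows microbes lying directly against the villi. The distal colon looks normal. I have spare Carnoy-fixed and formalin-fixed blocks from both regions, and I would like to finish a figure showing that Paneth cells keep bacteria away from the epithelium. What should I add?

Images like yours can arise when the ileum loses its mucus-producing cells along with its antimicrobial ones. This cross serves as a Paneth ablation model in young adults, but by 44 weeks you should expect goblet and enteroendocrine cells to be depleted too. The colon keeps its secretory cells, so its normal appearance cannot establish Paneth specificity.

First, stain your spare ileal blocks for MUC2 and chromogranin A, using each animal's colon as a positive control. Add DCLK1, but score it separately, since ileal tuft cells can develop without Atoh1. Count cells per crypt-villus unit against the littermates. Evidence for this progression is thin and comes from mice overexpressing TNF, so let your counts decide.

If goblet and enteroendocrine cells are depleted, present the figure as bacterial encroachment following small intestinal secretory cell loss. To test Paneth cells themselves, repeat the FISH at 6–10 weeks, after confirming that the other lineages are intact. Then corroborate the result with an ablation model that kills recombined cells and so should leave no mutant clones.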